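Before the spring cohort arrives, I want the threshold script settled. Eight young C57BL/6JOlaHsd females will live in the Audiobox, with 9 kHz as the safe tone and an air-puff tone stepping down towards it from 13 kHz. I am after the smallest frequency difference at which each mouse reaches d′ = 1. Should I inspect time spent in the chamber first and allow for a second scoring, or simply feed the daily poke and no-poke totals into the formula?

Durations come first. The totals treat fleeting, pokeless visits as withholding, although many probably aren't drinking attempts. Keeping them means more false alarms, lower d′ and higher thresholds.

If pre-conditioning durations show a sharp early peak, say at 1 s, I'll drop every visit of 1 s or less, for both tones, poke or no poke. I'll check each tone's brief pokeless share against that mouse's pre-conditioning share, since a rise suggests I'm discarding real avoidance. Filtering isn't automatically more accurate, so I'll report both sets of d′ and thresholds, with each tone's excluded share.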